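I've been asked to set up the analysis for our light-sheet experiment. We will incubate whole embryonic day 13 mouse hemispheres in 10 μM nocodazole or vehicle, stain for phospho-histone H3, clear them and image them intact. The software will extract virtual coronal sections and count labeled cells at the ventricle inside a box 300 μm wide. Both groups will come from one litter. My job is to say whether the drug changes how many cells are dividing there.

The natural first move is to drop the same box on every image and compare averages. But equal boxes need not hold equal shares of tissue. In cerebral wall slices of this age, this dose extends the apical surface roughly 1.2–1.3-fold dorsoventrally. That alone would push about a fifth of the mitoses out of my box, and its fixed width would conceal the reason.

I can't borrow that figure, since results vary from lab to lab and hemispheres may expand less than slices. So I'll pick matched coronal planes from the volumes I'm counting and follow the curve of the ventricular surface between the same two landmarks in each. Treated length over littermate vehicle length gives my factor. If it exceeds one, treated density times that factor is a workable estimate to set beside vehicle.

My virtual sections have a fixed thickness, so this misses any spreading from front to back. A slight leftover deficit won't establish fewer mitoses. I'll put the tracing ahead of the counting and report length, raw density and adjusted density together.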